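Chemists add dissolved radicals to fungal samples to strengthen the faint magnetic resonance signals of their cell walls. Soaking alone can achieve nothing, however long it lasts, probably because the radical stays too far from the dense, partly water-repelling polymers. Grinding the fungus in the solution brings the signal up.

Cellulose analysts meet something similar when they use sulfuric acid to turn powders into measurable sugars. Certain clumped grades give too little glucose unless milled and swollen for longer, probably because acid seeps in slowly. In each trade, bathing a sample in reagent is no guarantee of contact.

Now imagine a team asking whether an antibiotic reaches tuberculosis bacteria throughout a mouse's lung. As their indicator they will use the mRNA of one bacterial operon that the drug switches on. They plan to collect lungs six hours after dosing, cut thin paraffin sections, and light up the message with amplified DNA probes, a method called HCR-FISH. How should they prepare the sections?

Their probes, like the radical and the acid, must work inside resistant material, where failure to arrive looks just like having nothing to find. The counterpart of the packed polymers is the bacterium's sugary capsule and waxy mycolic acid coat. Conventional heat, protease and lysozyme can reveal plentiful ribosomal RNA, but probably let in too little probe for a rare message. The team might blame the drug for their probe's poor penetration.

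Milling would wreck the map, so they should dissolve the defences outermost first, while protecting the RNA with RNase inhibitor. Amylase and pullulanase digest the capsule for an hour. The detergent SDS, two proteases and 2.5 minutes of 0.2 M hydrochloric acid follow. Two recombinant esterases, TDM hydrolase and lysin B, then get two hours to cut the wax loose. Lysozyme gets an hour, and only then comes heating to 95°C. The record across laboratories is mixed, so they should first confirm that a known, drug-independent mRNA shows up in every region to be compared.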